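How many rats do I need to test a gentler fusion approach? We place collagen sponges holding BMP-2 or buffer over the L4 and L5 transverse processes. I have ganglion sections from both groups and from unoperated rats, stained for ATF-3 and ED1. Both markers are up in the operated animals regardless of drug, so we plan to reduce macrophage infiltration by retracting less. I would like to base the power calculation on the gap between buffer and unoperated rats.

First, pilot an identical operation with no sponge, alongside your buffer and unoperated groups. Use day 7 ED1 density in spongeless rats minus unoperated rats as the response that gentler handling could plausibly reduce, and power for a fraction of that.

Your current gap could leave you underpowered, because buffer-soaked collagen can draw macrophages into ganglia it probably never touches. ATF-3 does not implicate retraction as their cause, since surgery alone can raise it equally while recruiting fewer cells. Evidence for this is limited, so let your pilot set the size.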